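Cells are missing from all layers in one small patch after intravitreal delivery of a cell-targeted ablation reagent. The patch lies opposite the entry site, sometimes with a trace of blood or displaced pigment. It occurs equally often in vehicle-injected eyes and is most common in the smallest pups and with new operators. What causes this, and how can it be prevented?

The needle is almost certainly crossing the vitreous and striking the far retina. Blood, pigment and equal damage with vehicle all indicate mechanical injury. A forceful jet may contribute.

1. Fit a depth stop, starting around 0.5 mm for newborn mice and adjusting to eye size.
2. Stabilize the head and use a fine, beveled glass pipette on a micromanipulator, angled behind the lens under a microscope.
3. Make a pilot hole so the tip cannot lunge through.
4. Inject slowly, using about 0.3 to 0.5 microliters in mouse neonates.
5. Have new operators practice with dye in size-matched cadavers.

If patches persist despite shallow entry, lower the pressure and volume. For existing eyes, exclude the patch plus a fixed margin, blind to treatment.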